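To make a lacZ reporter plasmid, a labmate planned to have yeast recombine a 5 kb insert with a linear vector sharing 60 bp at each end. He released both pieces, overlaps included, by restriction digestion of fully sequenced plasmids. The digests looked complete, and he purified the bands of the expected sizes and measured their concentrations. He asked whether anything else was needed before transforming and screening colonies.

His preparation is sufficient. Hidden loss of overlaps is a risk when long fragments come straight from PCR with their homology added by primer tails. These pieces were cut from verified plasmids, so the restriction sites define their ends and the overlaps are already known to be present. Re-amplifying them with short terminal primers would add nothing useful, and there is no polymerase to replace. He should transform about 50 fmol of each, include his usual vector-only control, screen both junctions and sequence the clone he keeps.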